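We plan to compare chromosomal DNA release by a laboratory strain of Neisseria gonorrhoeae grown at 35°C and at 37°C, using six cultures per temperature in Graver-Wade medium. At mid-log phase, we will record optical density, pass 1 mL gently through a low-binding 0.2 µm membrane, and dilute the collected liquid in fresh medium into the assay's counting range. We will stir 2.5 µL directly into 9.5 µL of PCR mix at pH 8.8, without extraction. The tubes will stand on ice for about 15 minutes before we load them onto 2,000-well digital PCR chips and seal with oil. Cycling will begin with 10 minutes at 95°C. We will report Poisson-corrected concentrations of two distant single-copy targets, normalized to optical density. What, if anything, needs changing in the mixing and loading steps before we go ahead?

Could mixing release DNA that was still inside cells at sampling? Gonococci autolyze readily, especially at alkaline pH, and each carries several chromosome copies. Lysis before partitioning could therefore scatter those copies among wells and mimic release. Here, though, the 0.2 µm membrane removes cells before they meet the mix, and gentle filtration limits breakage. Any DNA in vesicles that pass through has already left the cells.

Could one molecule be counted twice? Strands separated before loading could occupy different wells, but pH 8.8 on ice will not denature duplex DNA, and the 95°C step comes after sealing. Stirring might break the linkage between the two distant targets, but that leaves the number of copies of each unchanged, and breaks within a short amplicon should be rare.

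Could the wait erase a real difference? A nuclease might pass through the filter and find magnesium in the mix. However, the DNA has already been exposed to it in warm culture, so I expect little further loss in 15 minutes, diluted and on ice. The cold also limits mispriming.

Could unextracted medium suppress the counts? It makes up 2.5 ÷ (2.5 + 9.5), or about 21%, of the reaction. That is appreciable, but Graver-Wade is a defined medium, and endpoint counting tolerates modest losses of efficiency. Diluting in fresh medium also keeps the background similar for both temperatures.

Could crowded wells compress the difference? Samples are diluted into the counting range, and the Poisson correction handles wells that receive several independent copies. Filtration has removed the cells and clumps most likely to violate that independence.

So what would I change? I would change nothing in the mixing and loading steps. I am fairly confident that they will preserve the target concentrations in the filtrates and give a fair comparison between 35°C and 37°C.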